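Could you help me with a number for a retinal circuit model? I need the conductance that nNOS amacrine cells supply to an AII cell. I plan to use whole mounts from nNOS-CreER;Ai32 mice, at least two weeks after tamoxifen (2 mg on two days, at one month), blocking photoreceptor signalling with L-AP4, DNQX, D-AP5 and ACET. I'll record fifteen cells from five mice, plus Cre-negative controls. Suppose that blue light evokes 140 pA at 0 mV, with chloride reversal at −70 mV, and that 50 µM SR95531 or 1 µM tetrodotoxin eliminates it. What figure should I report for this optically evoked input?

The direct calculation is 140 pA divided by a 70 mV driving force, which gives 2 nS. Holding at 0 mV minimises excitatory current, your blockers remove photoreceptor drive, and the SR95531 and tetrodotoxin results indicate spike-dependent transmission through GABA-A receptors.

That attribution would be undone if the driver also put channelrhodopsin in dopaminergic amacrine cells, since they spike, can release GABA and contact AII cells. Neither drug would distinguish them, and nor would Cre-negative controls. However, recombination would have to occur in a substantial share of those cells. Mouse dopaminergic and nNOS amacrine cells are distinct populations, and tamoxifen at one month labels cells expressing nNOS after their identities are settled, which avoids capturing transient developmental expression. An occasional stray cell in such a sparse population is unlikely to supply much of a current averaged across five mice.

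The straightforward reading holds. Report about 2 nS of optically evoked GABA-A conductance per AII cell, representing the combined input from the stimulated nNOS amacrine cells, with the spread across your cells and mice.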